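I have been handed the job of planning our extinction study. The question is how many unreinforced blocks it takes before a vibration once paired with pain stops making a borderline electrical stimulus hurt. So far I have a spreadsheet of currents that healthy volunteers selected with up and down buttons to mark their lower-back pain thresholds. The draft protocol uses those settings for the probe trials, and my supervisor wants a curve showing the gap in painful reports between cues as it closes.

A threshold people set for themselves tends to hurt more when a computer imposes it. If both cues then sit near the ceiling, I could mistake a compressed gap for extinction.

I will have volunteers set five pulses, with a neutral vibration, to −5 or lower on a −50 to +50 scale where zero is pain threshold. At that current, safe trials get one pulse, painful trials seven and probes at most three. Even so, I should be ready for about three probes in four to hurt.

I therefore need a pilot with probes mixed unpredictably among conditioning trials, aiming for about 50% painful across cues. If it runs high, I will try two pulses or −10. Both are unproven, so I must pilot again and confirm that the painful train still hurts.

Recalibrating between blocks will not erase the bias. I will plot current, ratings and proportion painful by block, and suspect overcorrection if current and ratings rise together. Only then can I interpret the shrinking within-person cue difference.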